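Dear student,

People studying malaria antibodies naturally expect a moving parasite to be a harder target than a bead coated with its surface protein. Yet potent antibodies can get live parasites swallowed by white cells at concentrations too low to work on beads. The crowded native coat may help, though that is unproven. What travels to other fields is that a tidy imitation can perform much worse than the original. Now to your proposal.

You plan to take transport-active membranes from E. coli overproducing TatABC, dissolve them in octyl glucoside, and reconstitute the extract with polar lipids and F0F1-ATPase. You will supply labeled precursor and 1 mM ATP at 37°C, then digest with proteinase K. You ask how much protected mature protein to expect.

You too are moving proteins onto an artificial surface, and any neighbour that helped them catch their targets may not make the journey. Your starting membrane is the parasite, and your liposome is the bead. In your case the absent neighbour is known: MPIase, a glycolipid that seems to gather precursors at the membrane. Expect essentially no transport, which you might unfairly blame on the detergent.

However active the source, you must put MPIase back. Make separate liposomes containing it and diacylglycerol, and fuse them with yours through three freeze, thaw and sonication cycles, so that each ends at about 5% of phospholipid. Keep a diacylglycerol-only control. Then expect modest transport, roughly that of inverted vesicles, and look for the protected band at precursor size, because the signal peptide may never be removed.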